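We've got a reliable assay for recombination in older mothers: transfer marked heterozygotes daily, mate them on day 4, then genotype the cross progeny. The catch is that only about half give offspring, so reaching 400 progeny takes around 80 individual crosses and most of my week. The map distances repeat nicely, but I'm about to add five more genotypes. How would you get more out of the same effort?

I'd pool the crosses, since map distance depends on progeny counts and barren mothers then cost almost nothing.

1. Age mothers in groups of 20, still transferring daily.
2. On day 4, set up eight plates per genotype, each with ten mothers and 20 young males on a small lawn. Move them to full lawns after 24 hours, keeping your usual collection window.
3. Take about 50 cross progeny per plate, freeze them in 96-well lysis plates, and genotype in batches. Fluorescent males make cross progeny easy to recognize.
4. Treat plates as replicates, and stagger genotypes with a control in each block.

Check one pooled control against your existing distances first. Pooling hides unusually prolific mothers, so keep individual crosses for barely fertile genotypes or when variation between mothers matters.

A one-day FUdR pulse at the onset of adulthood may increase offspring from day 4 matings, but I'd skip it here because inhibiting DNA synthesis could alter recombination.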